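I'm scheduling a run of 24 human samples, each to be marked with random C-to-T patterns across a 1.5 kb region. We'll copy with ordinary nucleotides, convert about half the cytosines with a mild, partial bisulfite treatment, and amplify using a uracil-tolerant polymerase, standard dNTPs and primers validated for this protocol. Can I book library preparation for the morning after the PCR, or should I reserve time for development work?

Your booking relies on heavily converted DNA amplifying under routine conditions, which very long templates don't always do. Molecules of about 10 kb treated with TET2 and APOBEC can give next to nothing unless 5-methyl-dCTP is also present in the second PCR. The mechanism is unknown, so the warning is tied to those conditions.

You are using bisulfite on 1.5 kb. Bisulfite-treated DNA is routinely amplified with standard nucleotides, and no need for the additive has been shown there. Your target is also comfortably below the roughly 5 kb limit that bisulfite damage sets for this method.

Go ahead and book the next morning. Run the 24 samples with standard dNTPs, check the bands as you normally would, and move straight on to the libraries.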